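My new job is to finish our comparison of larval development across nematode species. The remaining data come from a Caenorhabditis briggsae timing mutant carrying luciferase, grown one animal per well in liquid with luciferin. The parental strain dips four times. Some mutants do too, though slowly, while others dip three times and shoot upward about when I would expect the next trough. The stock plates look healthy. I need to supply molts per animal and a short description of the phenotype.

I could enter "three molts, then ruptured," but light alone won't support that. In C. elegans, an upswing that takes the place of a trough can accompany a molt in which the pharyngeal lining stays stuck. If that happens here, counting troughs would make a four-molt program look shortened. The evidence comes from endpoint images of one C. elegans double mutant, and the brightness is unexplained, so I need anatomy from this species.

Today I'll label each record as normal, cleanly stopped, rising in place of a trough, rising after a finished trough, or incompletely dipping. Incomplete dips may be abnormal molts as well. I'll count along each animal's own sequence, since these mutants are too slow to number by the parental clock.

The essential job is a fresh run that I can interrupt once the upswings appear. I'll mount animals individually, label the slides by well, and include mutant siblings that dipped four times. The healthy stocks don't reassure me, because the trouble may occur only in liquid.

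With differential interference contrast, I'll check each mouth for old cuticle tethered by the plug, and for a pharynx dragged partly out. Then I'll check whether tissue has come through the vulva. I'll also note advanced embryos in the uterus. They would argue that the mother didn't die at once, although hunger alone could explain her holding them.

My table needs separate columns for molts attempted and molts finished. A confirmed stuck animal gets four and three. Should we later see this while suppressing a three-molt strain, I'd call the suppression partial.

A truly ruptured animal gets only a minimum count. For those I'd try blocking vulva formation with cdk-1 RNAi against an empty-vector control, remembering that ordinary C. briggsae responds poorly to feeding RNAi and would need a sensitized background. Whatever I find, the description will specify our liquid culture conditions.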